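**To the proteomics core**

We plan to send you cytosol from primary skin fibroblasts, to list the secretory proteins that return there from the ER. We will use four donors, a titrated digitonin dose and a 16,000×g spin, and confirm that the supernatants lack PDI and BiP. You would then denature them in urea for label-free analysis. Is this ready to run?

**Reply**

Not quite. Your control shows that one boundary is intact, but your list will include everything in the tube. Material just outside a compartment gets counted as inside when the two are sampled together. In epithelial cultures, reporter-positive cells resting on a sheet can be scored as part of it, while the sheet passes every leak test.

I suspect that transport vesicles will be your equivalent. Urea and sample processing would release their cargo, and we would list ordinary secretory traffic as retrotranslocated.

In 293T cells, these vesicles survive a 16,000×g spin in the supernatant even with PDI and BiP confined to the pellet. Until you have checked fibroblasts, regard each signal as an upper bound on free protein extracted. Please respin at 100,000×g for 30 minutes at 4°C and blot all fractions for ERGIC-53, a vesicle marker that should leave the supernatant. Send us the cleared material, keeping fresh aliquots of both supernatants to test whether candidates are digested by trypsin without detergent.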